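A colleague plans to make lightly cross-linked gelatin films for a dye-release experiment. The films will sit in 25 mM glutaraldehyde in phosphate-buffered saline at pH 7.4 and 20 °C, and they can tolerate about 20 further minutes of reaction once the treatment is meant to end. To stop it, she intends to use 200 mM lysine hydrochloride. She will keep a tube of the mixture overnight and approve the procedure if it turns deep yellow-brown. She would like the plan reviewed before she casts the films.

The customary approach is to add a big excess and trust a dark tube, but neither shows that the quench is prompt. Lysine hydrochloride delivers salt along with the amine, and the salt slows color formation. In protein-free solution with 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C, color appears fastest around 50 mM and more slowly at 200 mM than at 20 mM. After a day, 100–200 mM doses look nearly alike, so her overnight tube would hide the delay.

That order isn't established for saline at her pH, temperature and glutaraldehyde level. She can choose a dose as follows.

First, she should adjust the lysine stock to pH 7.4 and prepare clear, gelatin-free mixtures in her own saline with 25 mM glutaraldehyde at 20 °C. Final doses of 20, 50, 100 and 200 mM cover the range.

Second, she should include 50 mM lysine hydrochloride plus 150 mM extra NaCl. This matches the chloride of the top dose, so a lag behind plain 50 mM reveals slowing by the added salt.

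Third, she should follow absorbance at 437 nm for the first hour, subtract the baseline, and read again at 24 hours.

Fourth, she should divide each early value by the corrected 24-hour absorbance that the high doses share, which is assumed to represent full conversion. The dose with the largest fraction at 20 minutes is her choice. This early comparison matters most, because it separates speed from eventual yield.

If leftover aldehyde is critical, she should also quench with 50 and 200 mM at matched pH and measure free glutaraldehyde at 20 minutes, using an assay that tolerates lysine and does not depend on this color. A high dose might delay only the color, but more aldehyde remaining at 200 mM would mean the excess hurts.

I recommend replacing the overnight check with this series, adopting the dose that leads at 20 minutes, and counting the quench in the films' cross-linking time.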